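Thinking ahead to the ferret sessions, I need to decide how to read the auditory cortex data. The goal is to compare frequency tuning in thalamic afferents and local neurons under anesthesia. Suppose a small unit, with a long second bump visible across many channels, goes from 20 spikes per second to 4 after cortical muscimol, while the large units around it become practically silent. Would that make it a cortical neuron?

That decline would not be enough to call it cortical. Thalamocortical axons in anesthetized mouse visual cortex lose about 80% of their firing on average after a large muscimol dose. Labs don't all find the same thing, and I would be changing both species and pathway, so I must check for the effect in my ferrets against baseline and vehicle.

What matters more is that this unit would still be firing when its neighbors had practically stopped. That argues against a local source, and the slow, broad second peak points the same way. A rule requiring a steady rate could cost me exactly the afferents I want.

It could still be an unusually resistant neuron, so I need to silence the medial geniculate before the cortex recovers. My starting dose would be 100 nL of 100 µM tetrodotoxin. Continued spiking would suggest another source or a missed target. I'll keep such a unit as a putative afferent, and move it into the thalamic tuning group if that injection eliminates nearly all its remaining spikes.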